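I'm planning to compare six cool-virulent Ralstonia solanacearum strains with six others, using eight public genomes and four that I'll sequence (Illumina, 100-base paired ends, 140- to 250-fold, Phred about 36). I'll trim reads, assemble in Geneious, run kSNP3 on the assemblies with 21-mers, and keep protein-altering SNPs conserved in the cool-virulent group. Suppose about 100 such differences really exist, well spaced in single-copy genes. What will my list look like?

Calling SNPs from contigs means that a wrong consensus base is accepted without its read evidence. At Phred 36, however, the raw error rate is about one in 4,000, and 140- to 250-fold coverage removes virtually all random errors. Residual mistakes concentrate in repeats and at contig ends. To create a false group difference, the same mistake would have to recur across the cool-virulent genomes while sparing the others. Even dozens of errors per assembly should therefore contribute almost nothing. An error or gap is more likely to remove a true site, and that should be uncommon in single-copy genes.

The other consideration is that kSNP3 recognises a SNP through identical flanks, here ten bases on each side. The target differences are well spaced and will not mask each other, but a nearby synonymous or strain-specific variant can make a site appear missing in a genome. As a rough estimate, 0.5% local divergence disrupts 10% of sites in a pairwise comparison, whereas 4% disrupts over half. Distant phylotypes could thus cause substantial losses if a call were required in all twelve genomes. Otherwise, a site is still discovered when just one comparator shares its flanks, and missing calls can be settled by aligning the gene.

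The list should consist overwhelmingly of real differences and recover most of the 100, with few if any assembly artefacts. This assumes that an annotated genome supplies the coding effects and that the retained allele is shared by the cool-virulent six and absent from the others. The entries will be associated with the group, without necessarily causing cool virulence.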